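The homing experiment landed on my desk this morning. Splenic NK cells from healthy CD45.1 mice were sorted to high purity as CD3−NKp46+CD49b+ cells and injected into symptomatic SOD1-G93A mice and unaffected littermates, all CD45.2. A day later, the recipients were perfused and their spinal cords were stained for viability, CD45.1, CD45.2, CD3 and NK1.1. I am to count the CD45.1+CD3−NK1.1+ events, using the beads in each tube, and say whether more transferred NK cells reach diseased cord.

Could anything else land in this gate? NK1.1 becomes misleading when it is used to pick NK cells out of all the leukocytes in a diseased cord. In symptomatic SOD1-G93A mice, the animal's own microglia and macrophages can be positive. Not every lab's results agree, so anyone counting endogenous cells should check with myeloid markers.

Here, though, I am counting CD45.1 cells whose identity was settled by sorting before injection. The recipients' microglia and macrophages are CD45.2, so they fall outside the donor gate however much NK1.1 they express. The planned analysis is sound, and the panel needs no additions.

I'll gate live singlets, take CD45.1+CD45.2− events and then select CD3−NK1.1+ cells. To get cells per tube, I'll multiply those events by beads added over beads acquired, and then scale for the fraction of cord stained. Dividing by the injected dose gives a recovery for each mouse. I'll compare the two groups with the animal as the unit and report the result as donor NK cells recovered from spinal cord.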